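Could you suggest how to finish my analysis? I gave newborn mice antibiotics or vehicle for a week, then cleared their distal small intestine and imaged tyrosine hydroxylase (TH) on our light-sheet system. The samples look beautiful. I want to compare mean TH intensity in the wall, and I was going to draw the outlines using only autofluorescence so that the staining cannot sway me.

Even beautiful samples can have lost their outer muscle and myenteric plexus, with little sign in slices. Blind yourself by coding the files, then reconstruct 3D surfaces from both channels and inspect all sides for exposed submucosa. Keep only wall with complete myenteric and submucosal plexuses, however faint. With TH showing, follow incoming mesenteric bundles and cut them out, since autofluorescence outlines can retain these bright structures. Exclude mucosa and lumen, then divide summed original TH intensity by retained volume. Neither bias has a known size, so compare trimmed and untrimmed values.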